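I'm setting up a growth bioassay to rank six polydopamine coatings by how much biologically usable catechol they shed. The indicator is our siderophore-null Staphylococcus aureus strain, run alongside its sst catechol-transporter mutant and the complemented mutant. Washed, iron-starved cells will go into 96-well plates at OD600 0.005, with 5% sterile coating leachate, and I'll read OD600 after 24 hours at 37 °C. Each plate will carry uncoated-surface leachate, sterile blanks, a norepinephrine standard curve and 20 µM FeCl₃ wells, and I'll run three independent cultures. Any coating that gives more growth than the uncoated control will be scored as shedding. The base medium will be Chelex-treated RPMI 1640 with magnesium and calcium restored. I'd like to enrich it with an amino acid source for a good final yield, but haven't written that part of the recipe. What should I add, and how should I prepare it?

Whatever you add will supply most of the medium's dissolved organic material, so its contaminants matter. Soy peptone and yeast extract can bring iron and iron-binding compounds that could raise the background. Could casamino acids do the same? They are also an undefined digest, and your indicator is meant to respond to traces of catechol from any source. Chelex captures metals, so I would not trust it to remove an organic iron carrier. If one were present, the parent could grow through Sst in the uncoated control, leaving little room for a shedding coating to show a gain.

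I would therefore enrich with purified L-amino acids. Dissolve them in ultrapure water using plasticware, adjust to pH 7.4 and filter sterilise. RPMI already contains amino acids, so add only as much as you need for a good yield with 20 µM FeCl₃, which may be none.

Before testing coatings, grow the parent and sst mutant with and without the mixture, with no leachate. Both should grow poorly unaided and well with iron, while norepinephrine should rescue only the parent. Then score shedding as a gain over the uncoated control that shrinks in the mutant and returns with complementation.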